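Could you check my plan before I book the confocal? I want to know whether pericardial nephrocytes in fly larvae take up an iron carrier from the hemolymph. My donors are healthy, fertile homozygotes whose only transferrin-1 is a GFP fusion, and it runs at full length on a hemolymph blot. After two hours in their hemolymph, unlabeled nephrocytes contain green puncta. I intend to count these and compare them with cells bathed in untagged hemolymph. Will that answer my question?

A hasty count could mistake surface binding or autofluorescence for uptake, but ordinary controls handle both, and imaging suits your question.

Tags become misleading when a carrier packs a great deal of iron behind very little label. Divide tags per carrier by iron atoms per carrier. A ferritin cage with a few GFPs and thousands of atoms gives roughly 1:1,000, so it could supply a tissue invisibly. Its tags might also hinder binding. For that protein, I would test whether it rescues iron-starved cells.

You are using transferrin, which gives about 1:1, and your fusion already produces a visible signal. Go ahead as planned.

1. Wash all samples equally and collect confocal stacks at fixed settings.
2. Set your threshold using the cells given untagged hemolymph.
3. Include an incubation on ice to estimate surface binding.
4. Count internal puncta blind, treating each larva as one replicate.

Report an excess over both controls as transferrin uptake. Whether the cells then use the iron is a separate question that brightness cannot settle.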